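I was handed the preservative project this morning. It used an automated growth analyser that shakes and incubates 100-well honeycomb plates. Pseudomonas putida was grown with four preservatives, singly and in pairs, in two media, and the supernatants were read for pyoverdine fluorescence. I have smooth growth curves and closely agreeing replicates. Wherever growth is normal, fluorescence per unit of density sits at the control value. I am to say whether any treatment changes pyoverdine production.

What do all these cultures have in common? Each grew in a small well. Pyoverdine output depends partly on oxygen, which can be scarce in wells despite shaking. If my controls were already held back, a treatment that would remove a quarter or even most of the pigment elsewhere could look inert. A second medium would not rule that out. Above all, I need well-aerated cultures.

First, I will put 5 mL of one of the original media into 50 mL Erlenmeyer flasks and shake them at about 180 rpm.

Second, I will include all ten treatments, each at its highest screened concentration that leaves growth normal. Flat data give me no basis for a shortlist.

Third, I will run honeycomb plates alongside with the same inoculum, medium, solvent and temperature. Each format gets its own solvent controls and at least three biological replicates. Growth curves will let me sample at comparable phases.

Fourth, I will read supernatant fluorescence, subtract blanks and divide by culture density. I need preservative-only blanks too, since undissolved material scatters light.

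Fifth, within each format I will calculate R, the normalized treated signal divided by the normalized control signal, with a confidence interval. Percent reduction is 100 × (1 − R).

Sixth, I will compare R across formats, and then the controls themselves. Weaker controls in wells would suggest that the vessel limits production.

If both sets of intervals exclude a meaningful change, I will report no substantial effect under those conditions. If the formats disagree, I will report both and run dose responses in the responsive one. Until then, my claim covers honeycomb wells only.

The evidence for this masking comes from one P. aeruginosa strain, so ours may behave differently. Mixing, dispersal or sorption to plastic could also explain a discrepancy. Before blaming oxygen, I would vary the fill volume in identical flasks and ideally measure dissolved oxygen.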